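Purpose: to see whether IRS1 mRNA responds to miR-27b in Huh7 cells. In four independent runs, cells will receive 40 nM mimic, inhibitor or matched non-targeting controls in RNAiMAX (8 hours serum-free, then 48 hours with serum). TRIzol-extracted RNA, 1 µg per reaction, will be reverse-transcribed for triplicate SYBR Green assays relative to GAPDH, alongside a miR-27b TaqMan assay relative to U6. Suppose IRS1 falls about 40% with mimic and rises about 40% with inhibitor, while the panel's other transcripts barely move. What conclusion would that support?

Each IRS1 value is a ratio to GAPDH, so the first question is whether the denominator could have moved. To produce these results with IRS1 unchanged, GAPDH would have to rise about 1.7-fold with mimic and fall by nearly 30% with inhibitor. That is conceivable for a miRNA that influences metabolism, but every other transcript normalised to GAPDH would then show the same apparent fall and rise. They barely move, so a reference shift of that size is very unlikely. With equal RNA input, the raw GAPDH Ct values offer a further check, since the artefact would require about 0.7 cycles earlier with mimic and 0.5 cycles later with inhibitor. U6 does not enter the IRS1 calculation, and any drift in it would affect only the estimate of miR-27b abundance.

A second concern is that 40 nM mimic can repress transcripts nonspecifically or compete with endogenous miRNAs for Argonaute, while lipid and serum withdrawal can themselves disturb insulin signalling genes. The matched controls share the lipid, oligonucleotide load and starvation, however, and the rest of the panel is quiet. More tellingly, the inhibitor moves IRS1 in the opposite direction, which is expected if endogenous miR-27b normally restrains it and is hard to explain by overexpression or general stress.

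The result would therefore support the conclusion that miR-27b negatively regulates IRS1 mRNA abundance in Huh7 cells, with about 0.6 times the control level after mimic and 1.4 times after inhibitor. Changes of this size are typical of miRNA regulation, and the stated purpose would be met. A further claim of direct targeting would need evidence such as a 3′ UTR reporter with the predicted site mutated, and a claim about IRS1 protein or insulin signalling would need its own measurements.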